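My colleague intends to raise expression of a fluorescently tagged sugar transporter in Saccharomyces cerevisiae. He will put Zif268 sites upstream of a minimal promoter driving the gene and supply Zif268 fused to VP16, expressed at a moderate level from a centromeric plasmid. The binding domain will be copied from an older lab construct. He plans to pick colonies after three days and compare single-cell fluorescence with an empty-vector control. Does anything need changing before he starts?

The detail that matters is that Zif268's partner here is VP16, an activation domain. Reusing Zif268 becomes a hazard in this yeast when it is joined to Tup1 or the Sin3 C-terminus. Those repressors can nearly halt colony growth at moderate expression, and they should be built on TetR. His construct contains neither corepressor. Moderately expressed Zif268–VP16 activates its target without an evident growth defect, so changing the binding domain and rebuilding the promoter would be needless work.

The rest of the plan is ordinary and sound. He should confirm the construct by sequencing, transform the fusion and empty vector into the same strain carrying the modified promoter, and pick several colonies of each on day three. After growing them under matching conditions, he should measure single cells at fixed settings, subtract the background of untagged yeast, and compare the two signals. The distributions will show whether activation extends across the population.

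I would approve the plan and have him proceed with Zif268–VP16.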